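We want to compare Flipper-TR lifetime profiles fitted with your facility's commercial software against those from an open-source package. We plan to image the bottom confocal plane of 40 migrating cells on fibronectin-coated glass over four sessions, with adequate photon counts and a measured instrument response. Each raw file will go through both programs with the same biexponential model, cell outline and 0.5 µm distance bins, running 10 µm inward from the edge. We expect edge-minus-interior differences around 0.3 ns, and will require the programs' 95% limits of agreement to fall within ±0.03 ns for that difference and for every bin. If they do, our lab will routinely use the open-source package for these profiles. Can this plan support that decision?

Your decision depends on whether changing the software changes the profile. If the programs are interchangeable, their paired differences will cluster near zero at every distance from the edge. What needs checking is whether they could do so while disagreeing in a way that matters for routine use.

The easiest route to a misleading pass would be an offset that cancels when you subtract interior from edge. The programs might treat background, instrument response shift or incomplete decay differently, or one might report an amplitude-weighted lifetime and the other an intensity-weighted one. However, you also require agreement in every bin, so any such discrepancy large enough to matter would fail the test. The same goes for smoothing or masking differences confined to the edge.

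Good average agreement could also hide poor agreement in individual cells, especially as biexponential fits can trade amplitudes against lifetimes. Limits of agreement capture that scatter. Because both programs receive the same photons, outlines and bins, the scatter will reflect how they handle identical data, and your adequate counts and measured response make it a fair trial.

A lucky sample is another possibility. Neighbouring bins are correlated, but each bin's limits, and those for the edge-minus-interior difference, rest on 40 cells. Passing requires a standard deviation of differences no greater than about 0.015 ns, which puts the 95% uncertainty on each limit at roughly ±0.008 ns for independent cells. Shared session effects could widen that, but your four sessions give day-to-day discrepancies a chance to appear, and even twice that uncertainty would leave the disagreement small beside the expected 0.3 ns. Requiring all 20 bins to pass makes an accidental success harder still.

Finally, both programs could agree on a biased profile. Near a thin leading edge, for example, the confocal plane can include both upper and lower membranes. That bears on interpreting the gradient as tension, but it is already in the raw files and would follow you whichever program you chose.

None of these provides a plausible way to pass while the programs differ materially. The plan can support your decision, so go ahead as designed and, if the limits are met, adopt the open-source package for these profiles.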